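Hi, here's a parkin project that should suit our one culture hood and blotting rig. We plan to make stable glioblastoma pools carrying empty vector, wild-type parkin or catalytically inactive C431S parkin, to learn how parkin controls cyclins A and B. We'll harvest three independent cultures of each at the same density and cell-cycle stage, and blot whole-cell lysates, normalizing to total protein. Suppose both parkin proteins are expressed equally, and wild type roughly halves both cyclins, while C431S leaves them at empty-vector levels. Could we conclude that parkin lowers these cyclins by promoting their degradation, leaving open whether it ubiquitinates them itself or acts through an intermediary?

The proposed result would establish that parkin lowers both cyclins in a way that requires its catalytic cysteine. Equal expression excludes a dosage explanation for the mutant's failure, pools average out integration effects, and total-protein normalization avoids a shifting housekeeping control. Whole-cell lysates make relocation an unlikely explanation. Parkin could also lower both cyclins simply by holding cells in G1, but harvesting at matched density and cell-cycle stage addresses that.

Getting from there to degradation takes two further steps. The first is that dependence on C431 implies ubiquitin transfer, which is reasonable. The second is that this ubiquitination, whatever its immediate target, speeds the destruction of the cyclins. A blot at harvest, however, measures abundance, which depends on both synthesis and removal. Halving synthesis gives the same band as doubling the degradation rate constant.

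Suppose parkin ubiquitinates a transcriptional activator of the cyclin genes, or a signalling protein upstream of one. Cyclins A and B share regulators, including NF-Y and FOXM1, so one such event could halve both transcripts even among cells at the same stage. Wild type would lower both proteins, C431S would do nothing, and the cyclins' half-lives would be unchanged. Every proposed observation would follow. Leaving room for an intermediary does not rescue the conclusion, because this intermediary controls cyclin production.

Separating the explanations requires a measurement of turnover, and a cycloheximide chase needs only the existing hood and blotting rig. It should compare all three stage-matched pools, with each normalized to its own starting level, over a window short enough to keep their stages comparable. Faster loss with wild type alone would support degradation, whereas matching decay curves would point towards reduced synthesis.

As designed, the experiment carries a real risk of mistaking reduced production for increased destruction. It would support only a catalysis-dependent decrease in cyclin abundance, so the chase should be added before degradation is claimed.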